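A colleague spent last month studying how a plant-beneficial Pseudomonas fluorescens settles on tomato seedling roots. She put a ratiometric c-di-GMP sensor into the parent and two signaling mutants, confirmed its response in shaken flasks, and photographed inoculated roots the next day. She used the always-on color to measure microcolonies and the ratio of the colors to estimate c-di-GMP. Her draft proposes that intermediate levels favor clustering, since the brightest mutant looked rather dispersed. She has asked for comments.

Images like these come from bacteria that must manufacture the reporter while building their microcolonies. The more c-di-GMP a strain contains, the more reporter it makes, so any side effect lands unevenly. The dispersed mutant might be the strongest clusterer without its sensor, which would erase the proposed optimum. Flask tests cannot settle this. The concern comes from limited observations in squid symbionts, so it needs checking on roots.

She should inoculate separate seedlings with each strain expressing just constitutive GFP, alongside the sensor versions at equal doses and imaging times. Most plants should go to GFP, and all morphology results should come from them, counting bare roots as zeros.

Starting with the brightest mutant, she should then compare microcolony area, number and packing between versions. Where these agree, she can outline colonies in the always-on channel and compute (responsive − background)/(constitutive − background). Where they conflict, constitutive mCherry can identify the odd construct, and neither sensor-derived size nor ratio belongs on her curve. Flask readings for that strain can remain as indirect evidence.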